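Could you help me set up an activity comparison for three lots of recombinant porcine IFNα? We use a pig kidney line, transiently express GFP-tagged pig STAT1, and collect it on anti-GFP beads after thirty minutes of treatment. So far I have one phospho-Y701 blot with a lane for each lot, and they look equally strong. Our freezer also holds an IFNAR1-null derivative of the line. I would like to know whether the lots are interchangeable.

First establish how much of that signal your interferon caused. STAT1 produced in excess can be phosphorylated on Y701 with no input from the receptor, so a weak lot could resemble a good one. The beads cannot help, since the background is on the very protein they capture.

1. Drop the transfection if you can. This matters most. Confirm that your antibodies recognize native pig STAT1, then compare dilutions of each lot on untransfected cells.

2. If the fusion is essential, pilot decreasing plasmid amounts in both lines, or try weak stable or inducible expression. Aim for the native protein's abundance, and accept a condition only if the null line shows little signal while the parent responds clearly.

3. Give both lines an untreated well and a treated well under three conditions: no transfection, GFP alone and the fusion.

4. Run the lysate from before bead capture, and quantify the larger fusion band apart from native STAT1. The native band is an unreliable internal control in transfected parental cultures, where it too can become phosphorylated.

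5. Calculate fold induction as (phospho-Y701 / total STAT1 with IFNα) divided by (phospho-Y701 / total STAT1 without it). An active lot should give well above one in the parent and about one in the null line.

6. Trace any leftover resting signal. If GFP alone provokes it and receptor loss abolishes it, suspect secreted interferon. If it climbs with STAT1 plasmid dose and survives receptor loss, suspect overexpression. Both may operate in the parent.

Your cells may prove clean. Support for this artifact is thin and comes from mouse fibroblasts, while tagged STAT1 can report faithfully in human lines, and nobody has established why. The kinase and any expression threshold are unknown, and reducing expression is a sensible but untested fix. Compare lots once your pilot shows a receptor-dependent response.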